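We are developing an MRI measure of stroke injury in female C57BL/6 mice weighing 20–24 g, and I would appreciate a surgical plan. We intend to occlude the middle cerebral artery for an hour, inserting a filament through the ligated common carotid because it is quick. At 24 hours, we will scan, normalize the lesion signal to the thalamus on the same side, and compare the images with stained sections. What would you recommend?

A quick analysis could normalize your lesion to tissue that is itself infarcted. In about half of this strain, the posterior cerebral artery has no basilar connection and relies on the carotid. Your entry route cuts that supply, which can damage the thalamus and hippocampus and make lesions around twice as big.

Spend the extra 10–15 minutes needed to preserve carotid flow:

1. Gently pull the hyoid rostrally with a suture around its tip, where the stylohyoid attaches.
2. Tie and divide the occipital artery, then move the posterior digastric belly laterally so you can reach the pterygopalatine artery clear of the nerves.
3. Divide the external carotid between two distal ligatures.
4. Close the pterygopalatine artery with a slipknot to suppress collateral supply.
5. Holding the stump sutures taut against bleeding, introduce a filament 0.23 mm across and coated for only 1.5 mm. A long coating can seal the posterior artery's origin.
6. Stop at the sharp Doppler fall and fix the filament at the stump. Neither the common nor the internal carotid should be tied or clipped during occlusion. Flow should fall by more than 80%; if it does not, inspect the slipknot and filament position.
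7. Withdraw after 60 minutes, seal the stump, and undo the slipknot.

For the histological comparison, correct for swelling: infarct percentage equals 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.

The approach rests on limited work in young males, and results elsewhere are inconsistent, so validate it in a few of your females first. Examine the thalamus and hippocampus directly, since a probe over the middle cerebral territory cannot vouch for them. If either is infarcted, review carotid patency and coating length before adopting that reference region. Use the same pilot to set your group sizes.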